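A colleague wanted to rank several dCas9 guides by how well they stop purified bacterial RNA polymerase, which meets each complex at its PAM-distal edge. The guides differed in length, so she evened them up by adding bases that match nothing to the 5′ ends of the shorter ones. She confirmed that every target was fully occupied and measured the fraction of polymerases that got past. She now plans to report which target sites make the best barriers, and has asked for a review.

This ranking could blame target sites for leakiness caused by the added bases. An unpaired 5′ tail lets more polymerase through from the PAM-distal side, probably because it helps the RNA start peeling off the DNA. Full occupancy is no protection, since bound dCas9 is being evicted. She should remake the guides without padding and rank those. The tail evidence is thin, so she should also run one spacer with and without it. For a stronger barrier, she needs an extension that pairs with the displaced DNA strand and bridges the bubble.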